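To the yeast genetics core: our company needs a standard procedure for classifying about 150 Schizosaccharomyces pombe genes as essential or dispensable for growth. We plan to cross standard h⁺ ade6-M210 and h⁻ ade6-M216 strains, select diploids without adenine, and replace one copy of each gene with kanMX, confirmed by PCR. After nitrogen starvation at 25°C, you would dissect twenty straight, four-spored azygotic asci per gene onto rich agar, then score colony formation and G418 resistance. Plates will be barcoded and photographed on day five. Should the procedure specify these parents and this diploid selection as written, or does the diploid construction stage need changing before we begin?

The strength of this design is that deletion and wild-type spores come from the same ascus. They share a parent, a starvation and a plate, so little separates them apart from the deleted gene. The real question is whether the diploid could introduce a fault common to all 150 tests.

The selection is sound. The M210 and M216 alleles complement within a diploid, while either haploid requires adenine. Recombination can produce an adenine-independent haploid, but this is rare, and such a cell would not supply the straight azygotic asci being requested. Both alleles segregate independently of most targets, and ordinary supplemented rich agar supports either.

An h⁺/h⁻ diploid does sporulate readily when nutrients run down, which could release haploids before transformation. Routine handling of fresh, growing cultures under selection covers this. A non-sporulating diploid would need an additional step to restore meiosis, with no clear gain at this scale. Choosing azygotic asci also largely excludes fresh matings between stray haploids.

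Spore killing by meiotic drivers would matter in a cross between divergent isolates, but standard laboratory strains are essentially isogenic. A background recessive lethal is unlikely in a diploid newly made from two viable haploids. One acquired during transformation would usually segregate independently of kanMX, producing resistant survivors that expose it. Twenty tetrads are ample to distinguish that pattern from two viable, G418-sensitive spores in every ascus.

Finally, inherited protein may let a deletion spore divide a few times, but it will rarely support a full colony by day five. Very slow growers remain a boundary of any growth classification, and changing the parents would not remove it.

Specify these parents and the adenine-free diploid selection as written. I am confident that the construction stage is appropriate for classifying these genes and needs no change before you begin.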